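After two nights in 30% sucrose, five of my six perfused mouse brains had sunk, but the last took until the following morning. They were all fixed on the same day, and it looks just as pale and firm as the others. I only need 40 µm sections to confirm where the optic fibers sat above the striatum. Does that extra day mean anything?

No, an extra day is ordinary variation. Sinking time depends on brain size, how much brainstem is attached, trapped bubbles and how much buffer was carried into the tube. It has now sunk and looks as well fixed as the rest, so treat all six alike.

- Blot off the sucrose, freeze on dry ice and cut at 40 µm as planned, at around −20°C if you're using a cryostat.
- Collect every section through the implant region in order, since the deepest point of the track marks the fiber tip and may appear in only a few.
- If you aren't cutting within a few days, store the frozen brains tightly wrapped at −80°C.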